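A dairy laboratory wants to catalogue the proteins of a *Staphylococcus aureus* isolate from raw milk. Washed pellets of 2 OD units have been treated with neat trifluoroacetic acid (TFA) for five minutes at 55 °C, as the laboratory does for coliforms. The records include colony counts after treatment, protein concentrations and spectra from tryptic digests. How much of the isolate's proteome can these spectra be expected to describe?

Spectra arise from proteins that were released, digested and detected. Killing requires only lethal damage, while a protein assay reports bulk mass. Neither therefore establishes how many different peptides are recoverable.

Both can look normal in *S. aureus* while this treatment loses roughly two-thirds of the identifications available through bead-beating. Evidence across strains is thin, so measure identifications directly. Divide one culture into triplicates for TFA and for bead-beating in 2% SDS. Compare peptide counts at equal loads, with identical acquisition and match-between-runs off. Build the catalogue by bead-beating unless TFA matches it.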